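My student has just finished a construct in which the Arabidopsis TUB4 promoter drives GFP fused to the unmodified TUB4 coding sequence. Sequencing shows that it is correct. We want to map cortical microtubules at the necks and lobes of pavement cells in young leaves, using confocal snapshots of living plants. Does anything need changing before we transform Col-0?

The tissue decides this. In roots, unmodified GFP-TUB4 incorporates poorly and gives a diffuse signal, which calls for the T166A substitution. Your pavement cells are in leaves, where the ordinary fusion does enter microtubules, so transform with the construct as it stands. Look at the leaf epidermis in roughly ten independent lines and select those with well-defined filaments and low background. Make sure their growth and cell shapes resemble those of untransformed Col-0. You can then compare necks and lobes by counting filament crossings per micrometre along a line drawn through each region.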